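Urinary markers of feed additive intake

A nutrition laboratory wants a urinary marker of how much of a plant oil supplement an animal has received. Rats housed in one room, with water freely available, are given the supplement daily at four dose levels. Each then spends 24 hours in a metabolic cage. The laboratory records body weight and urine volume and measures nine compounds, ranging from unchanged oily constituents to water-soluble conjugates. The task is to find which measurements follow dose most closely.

It is tempting to multiply every concentration by urine volume to remove dilution. In this design, doing so can weaken the dose relationship for most of the panel. Uniform housing and a full day's collection probably remove much of the dilution already. Multiplication leaves differences in absorption, metabolism and assay recovery untouched, and it imports the error of incomplete collection. Lipophilic compounds are especially likely to suffer, because their concentrations may hardly respond to urine flow. Even polar metabolites may gain only a few hundredths in R², or lose.

Take concentration as the default, and assess each compound as follows.

1. Plot volume against dose. If there is a trend, conversion will alter the signal as well as the noise.
2. Calculate amount as concentration × volume. If dosing is per kilogram and weights differ, calculate amount per kilogram too.
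3. For detected values, take logs of concentration and volume and subtract their dose-group means. Call the residuals c and v.
4. Regress c on v. A slope of −1 indicates pure dilution, and zero indicates independence from flow. Since log amount has residual variance Var(c) + Var(v) + 2Cov(c,v), conversion reduces log-scale scatter only when the slope is below −0.5.
5. Fit concentration and amount against dose in the same animals. Resample animals with replacement within dose groups, refitting both each time, to obtain an interval for the R² difference. Switch only for a convincing gain.
6. Examine rank correlation and the separation of neighboring doses. A marker that levels off at high doses can fit poorly without any dilution problem.

The expected sizes rest on limited evidence from female rats, and the explanation is unproven, so let these checks decide. The sizes do not apply to spot samples, people with variable hydration or treatments affecting the kidney. Calculating the fraction of a dose excreted always requires amounts.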